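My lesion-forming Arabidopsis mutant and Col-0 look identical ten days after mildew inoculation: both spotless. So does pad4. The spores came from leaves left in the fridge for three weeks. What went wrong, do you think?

The spores were almost certainly dead. Powdery mildew needs a living host, and its conidia lose viability quickly, so three weeks on leaves in the fridge would leave very few able to infect. By day ten pad4 should be obviously white, which means this run tells you nothing about your mutant yet.

Get fresh inoculum, ideally a live infected plant from a colleague, and bulk it up on pad4. Use heavily sporulating leaves about 10 to 14 days after infection. Shake off the old conidia a day beforehand, then tap or brush the fresh ones over four-week-old plants as soon as you cut the leaves. A settling tower or fine mesh gives more even coverage. Mix the genotypes within each tray and keep them at 20 to 22°C and around 70% humidity, watering from below because free water harms the spores.

Put a slide coated with water agar among the plants to check both the dose and, the next day, germination. You can also stain a pad4 leaf with trypan blue at two or three days to look for spreading hyphae, and you should see mildew by eye at about a week. If fresh spores germinate but pad4 still stays clean, check for an overheating cabinet or any sulphur or fungicide use, and confirm that the isolate infects Arabidopsis.

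Sow new test plants now so they are ready when the inoculum is. If possible, inoculate before the mutant develops lesions, and keep an uninoculated set away from the mildew so you can tell spontaneous lesions from those triggered by infection. For numbers, give a few plants a light dose and count conidiophores per colony at five or six days. If lesions form only several days after infection, also inoculate both genotypes at about 100 conidia/mm² and count conidiophores per mm² of leaf at day seven. Such lesions can come later at a light dose, so the early count alone may miss resistance.

To keep the culture going, pass it to fresh pad4 plants every week or two, with a backup pot in a separate cabinet.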